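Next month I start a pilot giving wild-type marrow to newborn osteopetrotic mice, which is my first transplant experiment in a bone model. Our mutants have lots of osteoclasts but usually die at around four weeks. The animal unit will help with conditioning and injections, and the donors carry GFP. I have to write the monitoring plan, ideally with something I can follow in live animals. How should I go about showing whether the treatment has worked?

I would use serial X-rays as the main live readout, backed by growth, survival and GFP chimerism, then confirm rescue by histology. Marrow cavities opening in previously solid bones are good evidence that resorption has returned.

Transplant as early as possible, ideally on days 1 to 3. Include conditioned mutants given vehicle, plus transplanted and untreated healthy littermates, since conditioning itself stunts growth. Six to eight per group is reasonable for a pilot.

- Weigh and score welfare daily until five weeks, then twice weekly. Agree humane endpoints beforehand, including failure to gain weight.
- Check incisor eruption from day 10. Teeth may fail despite skeletal rescue, so provide soft food on the cage floor.
- X-ray the hindlimbs at 3, 5, 8 and 12 weeks with fixed settings, and score marrow space blind. Keep anaesthesia brief and the pups warm.
- Measure GFP in CD11b-positive blood cells by flow cytometry at about 4, 8 and 12 weeks, using 10 to 20 µl if body weight permits. Even partial chimerism can rescue bone.

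Collect a separate cohort at three weeks, while untreated mutants are alive for comparison, and the rest at twelve. Record spleen weight and blood counts, and use micro-CT and sections to look for falling bone volume, clearance of cartilage remnants and GFP-positive osteoclasts. Use EDTA decalcification and anti-GFP staining for paraffin sections.

I wouldn't rely on osteoclast counts or TRAcP 5b, since your mutants already have plenty of cells. Serum CTX can be high even when osteoclasts barely resorb, and dividing by TRAcP 5b may not fix that, because the mutation may also impair TRAP secretion.

If a mouse fails to improve, low chimerism points to conditioning or injection, while good chimerism with dense bones suggests late treatment or a defect outside the marrow. If your gene is Clcn7 or Ostm1, neurodegeneration can still kill despite corrected bones.

Set up same-day genotyping now, because you will be injecting before the mutants are recognisable.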